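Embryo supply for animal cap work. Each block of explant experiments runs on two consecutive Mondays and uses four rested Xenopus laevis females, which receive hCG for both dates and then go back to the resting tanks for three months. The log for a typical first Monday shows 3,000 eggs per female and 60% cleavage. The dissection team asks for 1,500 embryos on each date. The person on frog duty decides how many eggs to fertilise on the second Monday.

1. Budget for the same egg count, here 12,000 in total. Although oocytes grow slowly, the ovary holds enough at all stages that the next clutch is not measurably smaller.
2. Reduce the logged cleavage proportion to about two-thirds, because the second batch may fertilise less well. Here, 0.65 × 0.60 = 0.39.
3. Divide the request by this proportion. Fertilise 1,500 / 0.39, or about 3,850 eggs. Repeating the 2,500 that sufficed on the first Monday would give only about 1,000 embryos.
4. Give each female her own dishes, so that a failed clutch can be identified and dropped.
5. Inspect the first divisions promptly, while there is still time to fertilise extra eggs.
6. Log both Mondays, and include a rested female's eggs with the same sperm to expose day effects. The cleavage penalty is less well supported than the stable egg count, so after several blocks substitute our own ratio of second-Monday to first-Monday mean cleavage.
7. Confirm ethical approval before injecting, because repeat ovulation adds temporary stress. Do not extend the schedule to a third week.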